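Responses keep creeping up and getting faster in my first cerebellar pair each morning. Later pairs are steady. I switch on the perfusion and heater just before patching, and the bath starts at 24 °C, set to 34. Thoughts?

Your first pair is almost certainly being recorded while the bath warms up. Going from 24 to 34 °C speeds release and channel kinetics and often increases amplitude, and by the second pair everything has settled.

1. Start the perfusion and then the heater 20 to 30 minutes before patching, for example while the slices recover. Use your normal flow rate, and recirculate bubbled ACSF if you want to save solution.
2. Put a thermistor where the slice sits, with the objective lowered, because the lens draws heat away and the heater's own reading can be several degrees higher. Wait until it stays within about 0.5 °C of target for five minutes.
3. Give the slice ten minutes in the chamber, then collect five minutes of stable baseline before starting your protocol.

Log bath temperature on a spare channel tomorrow. If the drift disappears with preheating, you have your answer. If it persists at a steady temperature, check whether series resistance is falling, since improving access also makes currents larger and faster. Flush the lines thoroughly too, as the first slice otherwise gets whatever sat in them overnight.

For the first pairs you've already recorded, keep only the stretch after both amplitude and kinetics level off. Those that never settled still count towards connectivity, but leave them out of amplitude, kinetics and plasticity comparisons.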